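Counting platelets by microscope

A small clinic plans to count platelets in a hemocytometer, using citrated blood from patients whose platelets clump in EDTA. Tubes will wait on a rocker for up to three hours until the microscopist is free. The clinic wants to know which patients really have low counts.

Take the tubes off the rocker and count immediately, multiplying by 1.1 for the citrate. In automated counts of initially clump-free blood, three hours of rotation clumps platelets and costs about 30%. These patients, a rocker and a counting chamber could give a different loss. Before permitting delay, count paired tubes from about ten such patients fresh, then again after rocking one and standing the other. Accept only handling that averages within about 4.5% of fresh. Meanwhile, confirm every low result from a rocked tube on a new, promptly counted sample.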